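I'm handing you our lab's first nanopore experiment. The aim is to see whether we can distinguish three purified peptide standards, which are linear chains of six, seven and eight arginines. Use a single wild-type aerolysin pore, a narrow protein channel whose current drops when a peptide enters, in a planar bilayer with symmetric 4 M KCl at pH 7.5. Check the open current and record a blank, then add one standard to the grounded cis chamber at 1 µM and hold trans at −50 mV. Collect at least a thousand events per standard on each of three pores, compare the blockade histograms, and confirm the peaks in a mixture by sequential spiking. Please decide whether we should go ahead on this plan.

The plan requires that the peptides enter the pore, stay long enough to be measured and give different blockade depths.

Polarity is the first possible failure. At pH 7.5 these chains carry roughly six to eight positive charges, so a negative trans chamber draws them from cis into the channel. Aerolysin is known to be somewhat anion selective, which could produce opposing electroosmotic flow, but that is unlikely to overcome the pull on such densely charged molecules. The sign of the voltage is right.

Speed is the next concern, since short peptides cross many pores too quickly to register their true depth. Here the judgment rests on knowledge of this particular system: wild-type aerolysin in concentrated KCl holds short arginine chains for around milliseconds at modest voltages, and their residual currents are sensitive to a single added residue. The open current should be roughly 100 pA, so differences of a few percent amount to a few picoamps, which can be resolved by averaging within each event. Neither a mutant pore nor a higher voltage is called for.

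The salt might seem excessive, but 4 M KCl is soluble at ordinary room temperature, the pore tolerates it, and dilution would sacrifice signal. Crowding of events is also unlikely at 1 µM, where the gaps should greatly exceed the blockades. A slow capture rate would only lengthen the recording.

That leaves mistaken peak identity. Spontaneous gating could mimic peptide events, but it would appear in the blank. Shorter synthesis products could add minor peaks, but the standards are purified and each is recorded alone. Differences between pores could masquerade as differences between peptides, but three pores per standard reveal that spread, and sequential spiking tests the assignments within one pore. A thousand events is ample to locate each peak and measure its width.

None of these objections survives. Three distinguishable populations are very likely, with the blockade deepening from six to eight arginines. The experiment should go ahead as written.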